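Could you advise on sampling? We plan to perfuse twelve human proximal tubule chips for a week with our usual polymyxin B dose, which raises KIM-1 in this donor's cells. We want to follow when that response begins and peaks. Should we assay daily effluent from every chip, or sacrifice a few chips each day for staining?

Use the effluent. Relying on a response that needs more than injury can hide real cases, much as a rotating-rod test misses able rats that decline to hold on. KIM-1 requires expression and shedding, and some compounds kill tubule cells without raising it. For an unfamiliar compound, a negative would need viability counts and confirmed exposure, however well polymyxin B performed.

But that problem requires a compound that fails to trigger release, and yours is known to trigger it in these cells. Following such a compound is an established use of the marker. Collect a baseline, then sample over equal daily intervals at constant flow. Plot each chip's KIM-1 against vehicle controls, and read onset and peak from the curves.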